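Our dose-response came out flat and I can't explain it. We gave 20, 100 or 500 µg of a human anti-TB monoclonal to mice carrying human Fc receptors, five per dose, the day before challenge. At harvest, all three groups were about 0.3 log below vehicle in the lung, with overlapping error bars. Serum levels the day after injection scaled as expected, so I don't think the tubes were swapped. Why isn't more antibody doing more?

My best bet is that you're already on the plateau at 20 µg. A reduction of around 0.3 log is typical for protective TB antibodies, probably because they act mainly on bacteria before or during uptake. A challenge contains very few bacteria, so once those are coated, extra antibody has little to do.

The other serious possibility is that the effect isn't specific, or isn't real. All three comparisons share one vehicle group, so a few high controls would make every dose look protective. Vehicle also doesn't control for human IgG engaging Fc receptors. Plot individual mice and compare the controls with previous runs.

You could also be missing a shallow slope. With five mice and a typical SD of 0.2 to 0.3 log, you can only reliably detect differences of about 0.4 to 0.6 log. A two-week harvest may leave less room to separate doses, since FcγR-humanized mice can have lower lung burdens than B6 then, catching up by four weeks. That may not hold in your line, so check whether your vehicle counts were low. Finally, day-one levels don't prove lasting exposure, so test any harvest serum for human IgG and, especially from four weeks on, mouse anti-human antibodies. If it cleared early, consider repeat dosing, or IgG-tolerant mice if anti-human titers rose.

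Next, I'd run 1, 5, 20 and 100 µg against vehicle and a matched isotype at 100 µg, with 10 to 12 mice per group, mixing treatments across cages. Dose again around day 10 and harvest at about day 21. If mice are scarce, just compare 100 µg with isotype, about 15 each, to establish that the protection is real before titrating it.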